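Clots growing in flowing blood stay smaller with the peptide GsMTx-4, which blocks force-sensitive channels. But it also inhibits P2X1, an ATP receptor that builds clots, so comparison with solvent alone flatters those channels. The fix is to block P2X1 in both groups. Any inhibitor can collect credit through a second target.

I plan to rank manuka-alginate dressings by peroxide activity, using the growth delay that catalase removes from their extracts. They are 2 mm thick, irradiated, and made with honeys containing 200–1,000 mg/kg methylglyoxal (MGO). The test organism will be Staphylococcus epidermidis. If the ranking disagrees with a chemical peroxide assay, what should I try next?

My ranking also comes from one subtraction, which would absorb any other activity that the blocker suppresses. Catalase matches the peptide, and MGO matches P2X1. Catalase can lessen inhibition by MGO alone, so I would suspect inflated scores, though dressing extracts need their own check.

Having no clean way to switch MGO off, I will test it separately. I will extract alginate loaded with artificial honey, match each real extract's MGO, and run identical dilutions with and without catalase. Manuka mostly postpones growth, so I need delays from 24-hour curves. If MGO explains the disagreement, the imitations should show rescue too, and deducting it should bring the ranking nearer the chemical one.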